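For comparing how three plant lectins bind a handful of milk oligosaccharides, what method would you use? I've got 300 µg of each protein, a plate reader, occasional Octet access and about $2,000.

I'd use a competition assay on the plate reader. It compares the free sugars without labelling them, needs little lectin, and suits weak binding. Small oligosaccharides give very little direct signal on an Octet.

Coat a glycoprotein that each lectin binds at 2 to 5 µg/ml overnight, such as asialofetuin for galactose binders or fetuin for sialic acid binders, and block with a glycoprotein-free blocker rather than milk. Biotinylate about 50 µg of each lectin, titrate it, and choose a concentration giving roughly half-maximal signal, often 0.1 to 2 µg/ml. Preincubate for 30 minutes with eight threefold sugar dilutions starting at 5 to 10 mM, transfer to the plate for an hour, then detect with streptavidin-HRP. Include calcium and manganese in Tris or HEPES saline for legume lectins.

Run duplicates on three days, with lactose or another known inhibitor on every plate. Compare potencies relative to that reference, since raw IC50s aren't comparable between lectins. Most of your money will go on sugars, so price them first and use half-area plates. About 5 mg of each should cover it.

If you need true Kd values, try tryptophan fluorescence titrations, provided binding changes the signal. The Octet is useful if you can buy biotinylated versions of the sugars, though it gives apparent affinities. ITC would use too much protein.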